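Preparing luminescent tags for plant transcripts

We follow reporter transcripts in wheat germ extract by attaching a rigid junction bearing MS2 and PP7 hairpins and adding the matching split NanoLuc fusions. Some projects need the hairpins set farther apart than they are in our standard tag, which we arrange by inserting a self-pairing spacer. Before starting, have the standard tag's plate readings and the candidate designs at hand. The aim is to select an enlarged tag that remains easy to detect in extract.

1. Fold every candidate in full and count the base pairs gained over the standard tag. Begin with half the added nucleotides, because the insert provides both strands. This count matters most: using nucleotides as helical steps doubles the estimates and can invert your ranking.

2. Calculate rotation as pairs × 33 degrees and extension as pairs × 0.28 nm. Eight added nucleotides give about 130 degrees and 1.1 nm, while twenty give about 330 degrees and 2.8 nm. The junction's shape makes these figures approximate.

3. Sort by rotation, then by length. Near a half turn the enzyme fragments face apart, so even an eight-nucleotide addition may fall to background. Near a full turn they can meet again, so the twenty should recover some light despite the gap.

4. Build a ladder of spacers covering at least 20 added nucleotides. The rule is inferred from one scaffold family, and you need your own trough and rebound. Separation alone would not make a longer tag brighter. Check dark members for misfolding.

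5. Try the hairpins in both orders, since one order may give nothing. Leave stems and protein linkers until afterward. Stem changes are unlikely to help, and extra linker flexibility offers only modest gains without fixing orientation.

6. Retest neighboring spacer lengths after any change of reporter, because larger fusions may need slightly more room.

7. Report fold change over extract containing reporter but no tagged RNA, using low-affinity SmBiT to keep background down. Include single hairpins and a nonbinding mutant, which should stay dark, and a flexible tag for comparison.

8. Titrate each transcript and compare at equal amounts. Too much RNA distributes the fragments among different molecules and makes a good tag look poor.

Do not apply the angle calculation to unstructured spacers, which have no fixed twist, and do not halve a length already stated in base pairs.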